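"The control worked, so this antioxidant is useless." That verdict can be wrong for peroxide-injured, neuron-like cells. A compound can fail in DMEM culture medium and protect in Neurobasal, while the control, N-acetylcysteine, works in both. Nobody knows why, but evidently one compound's success cannot certify the conditions for another.

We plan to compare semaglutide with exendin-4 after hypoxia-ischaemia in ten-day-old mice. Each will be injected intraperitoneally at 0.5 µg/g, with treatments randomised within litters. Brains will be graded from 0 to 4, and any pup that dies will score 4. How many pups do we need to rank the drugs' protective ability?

Two different agents get a single setting, which penalises whichever it suits less, however many replicates are run.

| Cell screen | Pup experiment |
|---|---|
| One medium | One dose |
| Dependable control | Exendin-4 |
| Overlooked antioxidant | Semaglutide |

A larger sample could simply make a false dismissal more convincing.

Unlike the cell screen, this case has a probable explanation. Semaglutide at this dose can cause early, lasting hypoglycaemia and deaths where exendin-4 does not, and those maximum scores can cancel any benefit in the average.

Before calculating numbers, follow blood glucose in injured pups at baseline, 30 minutes, 2 hours and 24 hours. Pilot a single 0.25 µg/g semaglutide dose with oral glucose at 2 mg/g. Report deaths and survivors' scores separately, then size the experiment using the variability under a tolerated regimen.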